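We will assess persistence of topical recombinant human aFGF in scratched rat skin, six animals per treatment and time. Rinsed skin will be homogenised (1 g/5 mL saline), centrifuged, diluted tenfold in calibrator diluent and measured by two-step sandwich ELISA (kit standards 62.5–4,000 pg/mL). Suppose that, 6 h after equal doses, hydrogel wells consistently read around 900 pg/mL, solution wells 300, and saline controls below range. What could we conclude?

Skin proteins could add background or hinder antibody binding, but your wells contain only about a 2% tissue extract in calibrator diluent, and the two-step format washes it away before detection. Saline controls put background, including any cross-reacting rat aFGF, below 62.5 pg/mL, far short of the 600 pg/mL gap. Those controls cannot exclude suppression, but to create your result it would need to differ threefold between similarly diluted skin extracts, which is unlikely.

Saline may also leave some matrix-bound aFGF in the pellet. That would lower absolute recovery, but should affect both groups similarly. Gel left on the surface could favour one group, although it would have to supply two-thirds of the hydrogel signal after rinsing to explain the whole difference.

You could conclude that the hydrogel leaves about three times as much extractable, immunoreactive aFGF in rinsed skin at 6 h. Both readings are comfortably within range and, taking 5 mL of extract per gram, correspond to about 45 versus 15 ng/g. That supports better local persistence at this time, though it does not itself establish biological activity or a threefold longer half-life.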